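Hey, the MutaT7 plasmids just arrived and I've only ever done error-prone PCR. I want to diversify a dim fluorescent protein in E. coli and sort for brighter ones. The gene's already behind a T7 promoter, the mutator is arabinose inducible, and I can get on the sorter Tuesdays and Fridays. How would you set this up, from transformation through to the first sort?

I would mutagenise for two or three days, switch the mutator off, and sort on a Friday. Unlike error-prone PCR, the library builds as the cells grow.

1. Check the host and plasmids first. Use a strain without its own T7 polymerase, so avoid DE3 strains. DH10B is convenient because it does not consume arabinose. For a cytidine deaminase, use an ung deletion unless the construct supplies Ugi. Confirm compatible origins and markers, and T7 terminators after your gene.
2. Plan the readout. MutaT7 transcription may give too little fluorescence, so I would move the library into BL21(DE3) for sorting, which also leaves host mutations behind.
3. The week before, co-transform and plate with both antibiotics and 0.5% glucose to repress the mutator. Include a deaminase-free control if supplied.
4. On Sunday, start three or four independent overnight cultures with glucose, so that one early mutation cannot dominate everything.
5. On Monday, wash out the glucose and dilute 1:100 into LB with antibiotics and 0.2% arabinose at 37 °C. Dilute again morning and evening, freezing samples daily.
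6. On Wednesday, miniprep, digest with an enzyme that cuts only the mutator plasmid, clean up and electroporate into the sorting strain. Aim for a million transformants, plating a dilution and growing the rest in liquid.
7. On Thursday, subculture and induce at an OD600 of about 0.5 with 0.1 mM IPTG, then leave overnight at 25 to 30 °C for maturation.
8. On Friday, dilute into filtered PBS and set gates using nonfluorescent cells and the unmutated parent. Collect the brightest 0.5 to 1% within a narrow scatter gate, so that you do not just select large cells. Recover in SOC and plate some for retesting.

Expect to need several rounds. Cytidine MutaT7 makes almost exclusively C to T and G to A changes, so if brightness plateaus, add an adenine deaminase version or a round of error-prone PCR.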